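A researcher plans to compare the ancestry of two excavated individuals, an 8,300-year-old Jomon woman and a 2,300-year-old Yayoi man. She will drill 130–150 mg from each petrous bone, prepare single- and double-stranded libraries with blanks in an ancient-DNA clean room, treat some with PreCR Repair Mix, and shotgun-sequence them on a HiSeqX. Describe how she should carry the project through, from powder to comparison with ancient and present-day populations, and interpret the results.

The two bones have different handling histories, so modern contamination need not cancel between them. DNA from a Japanese excavator could pull the Jomon woman towards present-day Japanese, and blanks would miss DNA already on the bone. However, shifting broad ancestry appreciably would take contamination of several percent or more. Cleaned inner petrous bone usually yields much less, and the level can be measured from the reads.

Damage also differs between the individuals, between library types and from modern references. PreCR treatment alters the deamination signal without guaranteeing its removal, so shared errors could mimic shared ancestry. This matters for subtle affinities, but it is small beside the divergence between Jomon and mainland East Asians once damage-prone sites are excluded.

The plan is sound. She should remove the bone surface, drill the dense otic capsule slowly, digest with EDTA and proteinase K, and use silica purification that retains short fragments. Dual-indexed libraries should be screened shallowly before the best are sequenced deeply. After trimming adapters, merging pairs, mapping and removing duplicates, she should confirm short fragments and terminal deamination in untreated libraries. Contamination can be estimated from mitochondrial DNA in both individuals and from the man's X chromosome, with suspect libraries dropped or restricted to damaged reads.

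She should then call pseudohaploid genotypes consistently across ancient samples, reserving diploid calls for high coverage. Both individuals can be projected onto present-day principal components, compared using outgroup f3 and f4 statistics, and modelled with qpAdm. Key results should hold with transversions alone and across library types. The woman will most likely fall with other Jomon, as a deeply diverged East Asian lineage, while the man will probably combine Jomon with substantial continental ancestry related to Korean and northern Chinese populations. That contrast would support migration and admixture, although one man cannot represent all Yayoi communities.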